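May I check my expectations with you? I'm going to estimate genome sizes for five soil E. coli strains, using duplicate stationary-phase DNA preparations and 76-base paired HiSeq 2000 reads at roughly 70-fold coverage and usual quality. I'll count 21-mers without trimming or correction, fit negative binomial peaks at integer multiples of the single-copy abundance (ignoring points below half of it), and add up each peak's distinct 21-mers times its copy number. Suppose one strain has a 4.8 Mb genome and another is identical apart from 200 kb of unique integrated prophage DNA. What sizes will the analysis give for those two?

Consider what your cells experience before lysis. As nutrients run out, they stop initiating replication and finish the rounds under way. Some retain two chromosomes, but these are complete, so origin and terminus are about equally represented. A brief spin and wash in buffer provides no food for restarting. Any residual gradient would need to approach twofold to push much sequence into the two-copy peak, which is unlikely in a properly stationary culture.

The prophage, meanwhile, stays repressed in nearly every cell and is copied with the chromosome. An occasional cell may suffer DNA damage and induce it. Even if, roughly, one cell in a thousand made a hundred copies, prophage coverage would rise only 10%, leaving it in the single-copy peak.

Once the DNA is sheared and read, each read yields 56 21-mers, turning 70-fold base coverage into about 52-fold, or roughly the mid-40s after errors. Those errors mostly create 21-mers seen once or a few times, far below your cutoff in the low 20s. The true 21-mers are still seen dozens of times, so skipping trimming shifts the peak without reducing the number of distinct sequences in it.

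You should get about 4.8 Mb and 5.0 Mb. The prophage adds about 200,000 distinct 21-mers to the single-copy peak, while repeats such as the rRNA operons are restored by your copy-number weighting. Count both strands together as canonical 21-mers, and expect any small fitting bias to be largely shared, preserving the 200 kb difference.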